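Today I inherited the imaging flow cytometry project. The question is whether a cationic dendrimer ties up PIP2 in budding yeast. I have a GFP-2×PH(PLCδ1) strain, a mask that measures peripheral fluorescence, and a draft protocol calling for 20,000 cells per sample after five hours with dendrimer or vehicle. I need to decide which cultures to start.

Counting thousands of cells won't help if the probe stays put. At normal PIP2 it can, probably by outcompeting the binder. I need to shrink the pool partway first, so I'll induce myristoylated p110α to convert some PIP2 to PIP3, and verify intermediate peripheral signal. Then I'll calculate vehicle minus dendrimer labeling for active and kinase-dead strains. Sequestration predicts a bigger loss with active enzyme. It also predicts extra growth inhibition with otherwise harmless soluble p110α, which I'll test without the probe. Since the precedent is just neomycin, I'll run that alongside.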